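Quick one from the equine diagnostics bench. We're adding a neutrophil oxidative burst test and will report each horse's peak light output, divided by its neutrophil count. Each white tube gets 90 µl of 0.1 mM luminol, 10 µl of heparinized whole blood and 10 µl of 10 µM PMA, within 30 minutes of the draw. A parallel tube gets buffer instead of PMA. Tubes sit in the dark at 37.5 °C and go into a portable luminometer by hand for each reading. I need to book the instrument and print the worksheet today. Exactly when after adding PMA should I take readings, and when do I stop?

I need each horse's true maximum, so the schedule has to bracket a peak whose timing I don't yet know. The final PMA concentration is about 0.9 µM, a strong stimulus that could give a rise within minutes. But this is diluted whole blood, and luminol light depends on myeloperoxidase activity as well as oxidant production. I can't safely assume that equine samples will follow the timing of isolated cells or another species.

If I compare two horses with equal peaks, one early and one late, a fixed short window makes the slower horse look weaker. If both peak after I stop, I underestimate both, and their results may still agree nicely. The buffer tubes would reveal neither error, and dividing by neutrophil count would not repair it. I therefore need close early readings and a stopping rule based on an observed decline.

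Very frequent readings have their own cost, because a 110 µl sample cools whenever I take it out. Brief transfers two minutes apart seem tolerable at the start, when the curve could change fastest. After that, five-minute spacing should lose little from a broad peak. One lower reading could just be handling noise, so I want a sustained fall before stopping.

Hemoglobin absorbs some of the light, but that mainly affects height and gives me no reason to alter the timing. The 30-minute limit already restrains sample aging, and reading the buffer tube alongside will track spontaneous activation.

I'll book two hours and read both tubes immediately after addition, at 2, 4, 6, 8 and 10 minutes, then every 5 minutes, printing rows to 90. From 30 minutes onward, I'll stop once three consecutive PMA readings are at least 20 percent below the maximum. Anything without a clear decline by 90 minutes gets reported as “peak not confirmed.” I'm fairly confident this will capture the peak, though its timing remains uncertain.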